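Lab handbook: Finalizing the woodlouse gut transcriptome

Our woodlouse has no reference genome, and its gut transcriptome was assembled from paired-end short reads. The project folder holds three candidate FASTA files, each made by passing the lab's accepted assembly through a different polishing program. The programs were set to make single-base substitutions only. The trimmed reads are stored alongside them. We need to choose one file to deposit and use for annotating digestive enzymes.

1. Score all three files with RSEM-EVAL, using identical reads and settings, and keep the highest. The score measures how well an assembly explains the reads, which is the question here. Values are log probabilities, so the least negative wins.

2. Record why one score is enough. Trouble arises when candidates differ in completeness, duplication or joins, as the outputs of different assemblers do. RSEM-EVAL then tends to reward completeness while tolerating redundancy and misassembly, and TransRate may give nearly the reverse order. That calls for both scores, plus separate measures of full-length recovery and redundancy. Experience varies between labs, so check both rankings whenever you compare assemblers. These files, however, come from one assembly and differ only by substitutions. None can gain an advantage by adding copies or breaking up transcripts.

3. Enter the contig count and total length in the deposit record. They should match the parent assembly, so this routine entry also catches a truncated or mislabeled file.

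4. Treat a near tie as a free choice. Polishers may choose different alleles at variable sites, and either base can be real. If the scores are practically the same, use the program that the lab already maintains.

5. Annotate the winner as usual. Predict coding regions from the polished sequence, because a substitution can create or remove a stop codon. There is no need to reopen the choice of assembler or cluster the contigs to make this decision, since any redundancy or false joins are shared by all three files.

6. Deposit the file with its score, read accessions, software versions and polishing settings, so that someone else can repeat the selection. Describe it as the polished version best supported by the reads.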